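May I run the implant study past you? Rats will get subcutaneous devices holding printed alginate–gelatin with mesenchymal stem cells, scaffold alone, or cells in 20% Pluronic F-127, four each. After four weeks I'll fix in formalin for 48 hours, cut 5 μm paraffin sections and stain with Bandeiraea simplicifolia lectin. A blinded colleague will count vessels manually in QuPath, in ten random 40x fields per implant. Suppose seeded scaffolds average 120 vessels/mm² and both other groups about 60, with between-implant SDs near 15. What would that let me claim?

If this result later proved wrong despite good controls, I would look first at what was counted as a vessel. Manual counting takes judgement, but your colleague is blinded, and consistent overcounting would affect all groups. Visible alginate could reveal the Pluronic group, yet would not readily distinguish seeded from empty scaffolds. Observer error is very unlikely to create a twofold difference.

The step your controls see least well is lectin specificity, because it also binds some macrophages, whose recruitment stem cells could alter. However, those would have to supply half the seeded group's counts to explain the effect. Someone identifying vessels by their walls and lumens should reject isolated stained cells and giant cells, so manual counting helps here. Agree on that criterion beforehand.

With implants as the unit, your difference is 60 vessels/mm², with a rough 95% confidence interval of 35 to 85. You could claim that stem-cell-seeded printed scaffolds approximately doubled lectin-positive vessel density at four weeks, compared with either scaffold alone or cells in Pluronic. That supports improved vascularisation by the combination. Whether the vessels are perfused and durable, and whether longer cell retention explains the benefit, would need separate measurements.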